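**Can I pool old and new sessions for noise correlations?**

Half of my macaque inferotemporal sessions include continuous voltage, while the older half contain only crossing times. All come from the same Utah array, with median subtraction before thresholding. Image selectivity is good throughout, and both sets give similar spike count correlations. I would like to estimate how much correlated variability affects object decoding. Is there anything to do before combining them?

Yes, because both sets could have the same bias. Electrodes can still share background after the median is gone, and the resulting joint crossings masquerade as correlated firing, even on selective channels.

In every session, find the proportion of crossings that coincide within ±0.5 ms for each pair. A partner firing at 40 spikes/s gives roughly 4% by chance.

Where you have voltage, fix a broad excess by whitening ahead of detection. Call the high-passed, median-subtracted data X, write its channel covariance as EΛEᵀ, and compute W = E(Λ + εI)^(−1/2)Eᵀ with a small ε. Use WX to identify events above 3σ, leave those times out of X, and estimate W again. Run the whole recording through this second matrix and try a negative threshold at six background standard deviations, inspecting the waveforms.

How much this matters is poorly established, so compare coincidences and correlations across distance both ways, matching rates if they fall.

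Timestamps cannot be whitened. Keep the older sessions separate, report their excess coincidences and label affected correlations as possibly inflated.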